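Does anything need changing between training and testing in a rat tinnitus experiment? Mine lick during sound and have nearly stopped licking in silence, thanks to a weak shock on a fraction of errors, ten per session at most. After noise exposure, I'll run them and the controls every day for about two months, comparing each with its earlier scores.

The usual first move is to turn off the shock, so that rats cannot learn to treat their tinnitus as silence. Unfortunately, they then learn that silence is safe, and your controls will start scoring positive against their old baselines. Change nothing: give every animal the same current, the same fraction of punished errors and the same ten-shock ceiling throughout. This is enough to keep controls suppressed, while affected rats can go on licking in silence for weeks. Plot the controls alongside them to make sure your cutoff still holds.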